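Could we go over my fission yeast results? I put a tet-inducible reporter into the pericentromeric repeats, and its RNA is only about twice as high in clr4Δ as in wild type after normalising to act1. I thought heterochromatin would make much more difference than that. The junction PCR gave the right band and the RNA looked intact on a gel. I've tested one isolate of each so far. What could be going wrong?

Twofold is low for a well-silenced pericentromeric reporter. My first suspect is genomic DNA, which inflates the low wild-type signal and isn't excluded by an intact RNA gel. Run no-RT controls on your existing samples. If they are within about five cycles of the RT wells, repeat the DNase treatment.

On the same plate, measure native dg or dh transcripts, which should rise strongly in clr4Δ, usually tenfold or more. If the RNA is free of DNA and they don't, confirm the deletion and check that your wild type really silences.

If dg and dh behave, the problem is the reporter. A strong induced promoter can overcome silencing, while failed induction leaves you comparing two backgrounds. Compare no inducer with low, medium and full doses in both strains. A gap that narrows with dose means you should use less, while no response in clr4Δ points to the inducer or tet regulator.

Your isolate could also have an extra euchromatic copy or an insertion in a poorly silenced position, and one junction band doesn't exclude either. Check both junctions and copy number, and test three independent isolates. Crossing clr4Δ into a verified one ensures that the insertions match.

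If it's still twofold, do H3K9me2 ChIP on the reporter. Low enrichment would justify moving it to an established site such as otr1R.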